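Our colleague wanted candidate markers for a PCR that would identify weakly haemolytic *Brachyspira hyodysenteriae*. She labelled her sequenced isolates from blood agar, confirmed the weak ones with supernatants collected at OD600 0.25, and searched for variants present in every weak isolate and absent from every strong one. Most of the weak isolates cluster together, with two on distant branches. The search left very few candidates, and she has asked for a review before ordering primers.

The primers should wait until the weak labels have been checked in denser cultures. An isolate can be weak on agar and at OD600 0.25 but match the strong reference at 0.55, and it may carry the variants typical of strong isolates. Under a filter demanding perfect separation, one such isolate is enough to discard a useful marker. Her confirmation could not have detected it.

She should proceed in this order.

1. Retest the two distant isolates first, beside one from the cluster, and then the remaining candidates. Harvest independent cultures at 0.25 and 0.55, within about 0.05, including a matched strong reference and a known weak control each time. A different medium or photometer calls for pilot growth curves to set these points.
2. Incubate the supernatants with washed sheep erythrocytes, alongside sterile broth and detergent controls. Express absorbance as percentage lysis, 100 × (sample − broth)/(detergent − broth), and dilute where lysis saturates.
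3. Test each isolate against the reference at each density, with a multiple-comparison correction, and judge the differences against control variation.
4. Keep the weak label only where lysis is clearly lower at both densities. Isolates that catch up become strong in capacity, flagged as density dependent. Candidates with only early data remain unresolved.
5. Rerun the marker search with the revised labels, then again without the flagged isolates to see whether the candidates hold.

She must not relabel the two simply because of their branches. That would make the association circular and could hide separate origins of weak haemolysis. If the confirmed weak isolates all share a lineage, her markers may merely track ancestry.

The frequency of this misclassification is unknown, so both labels may survive. The value 0.55 is also provisional, and activity that is still rising warrants a later harvest.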